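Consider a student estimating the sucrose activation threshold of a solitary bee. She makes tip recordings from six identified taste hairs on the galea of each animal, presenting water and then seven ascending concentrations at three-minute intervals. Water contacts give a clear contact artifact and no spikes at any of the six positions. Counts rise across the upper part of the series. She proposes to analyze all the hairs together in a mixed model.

Hairs need excluding when they produce water spikes that resemble sugar spikes and fade as solute is added, as at galeal positions 4–6 in Bombus terrestris. No constant correction removes such a background. Here, however, every hair is silent in water, so there is nothing for sucrose to suppress. The student should use all six as planned. She fits `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor and a fitting method that tolerates all-zero blanks. She reports the lowest step significantly above water after multiplicity correction, and the step beneath it.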